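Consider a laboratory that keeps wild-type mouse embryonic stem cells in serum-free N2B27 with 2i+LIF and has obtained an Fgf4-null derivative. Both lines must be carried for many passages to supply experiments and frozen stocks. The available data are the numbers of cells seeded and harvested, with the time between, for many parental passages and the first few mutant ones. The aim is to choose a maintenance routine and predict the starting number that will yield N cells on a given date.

Most people would first give the mutant the parental medium and growth rate, reasoning that FGF4 acts through MEK, which 2i already inhibits. Following how the counts arise shows why this is risky.

A population with net doubling time T grows over an interval t by a factor F = 2^(t/T). We observe F as harvest divided by input, and taking logarithms gives T = t × ln(2)/ln(F).

Each harvest seeds the next passage, so the factors multiply. At constant F, a starting number S becomes S × F^k after k passages. A line achieving half the assumed F therefore delivers one eighth of the forecast after three passages.

The prediction thus depends on F staying as assumed, and here it may not. Fgf4-null cells can proliferate severely more slowly during long-term serum-free culture in 2i+LIF, despite the MEK inhibitor. The mechanism is unknown, and early passages may look normal.

The first step is therefore to protect F. From the beginning, maintain mutants on fibronectin in 2i+LIF plus 10% fetal bovine serum, retaining 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF.

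Second, serum contributes signals of its own, so withdraw it at least one day before experiments. For close comparisons, treat a parental culture identically.

Third, measure the mutant's own F, since recovery may be partial. A 1:R split changes seeding density by F/R each round, so holding density requires that R not exceed F.

Fourth, solve S × F^k ≥ N to obtain S ≥ N/F^k, using recent counts.

Finally, test whether F is constant by plotting the running sum of log2(F) against time. Steady growth gives a straight line, and slowing flattens it. Because the evidence is a practical observation from a single laboratory and background, establish the size and onset locally with sister cultures kept with and without serum.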